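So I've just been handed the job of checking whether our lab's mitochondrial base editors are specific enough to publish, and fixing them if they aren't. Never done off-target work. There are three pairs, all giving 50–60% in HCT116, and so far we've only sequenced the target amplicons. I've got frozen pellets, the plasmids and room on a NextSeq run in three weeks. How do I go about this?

Start by sequencing the whole mitochondrial genome from your pellets, which is feasible in three weeks. Ideally use three replicates per pair, with untreated cells from the same stock. Transfect any missing controls this week, including a catalytically dead pair and, if available, TALE-free deaminase halves, matching the original harvest time.

Amplify mtDNA as two overlapping long-range products to limit nuclear copies, make tagmentation libraries, and aim for 5,000 to 10,000-fold coverage. Align to the whole human genome, exclude variants already in the parental cells, and measure C-to-T and G-to-A changes. Report the average off-target frequency relative to untreated cells, sites above about 1%, and bystanders, which your existing amplicons already show.

On the same run, include amplicons for 10 to 20 nuclear sites per pair, chosen from predicted TALE binding sites and nuclear copies of the target. Include sites matching only one arm. A claim of genome-wide nuclear specificity would need an unbiased method such as Detect-seq.

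There is no universal pass mark, but I'd be comfortable with near-control background and no substantial recurrent edits that could explain your phenotype.

If a pair is dirty, first reduce expression, since excess editor drives off-target editing. Lower the dose, shorten expression with mRNA, insert a hammerhead ribozyme between the stop codon and polyadenylation signal, or join the monomers with T2A. The last two, especially together, can bring mitochondrial off-targets to about background, though you'll need to confirm that in HCT116, and on-target editing may fall too. Cloning both halves in one plasmid may need the inhibitor DddIA expressed in the bacteria. Then try high-fidelity DddA variants for scattered mitochondrial edits, nuclear export signals for nuclear edits, or shifted TALEs for bystanders. Always compare versions at similar on-target editing.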